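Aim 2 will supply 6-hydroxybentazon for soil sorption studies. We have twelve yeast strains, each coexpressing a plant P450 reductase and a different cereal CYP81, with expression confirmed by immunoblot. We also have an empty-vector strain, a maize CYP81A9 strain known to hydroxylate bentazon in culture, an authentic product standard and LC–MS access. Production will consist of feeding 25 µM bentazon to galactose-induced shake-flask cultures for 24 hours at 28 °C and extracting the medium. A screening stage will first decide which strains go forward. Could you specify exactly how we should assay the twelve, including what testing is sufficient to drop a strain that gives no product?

I need this screen to predict which cultures will put 6-hydroxybentazon into the medium, so I should compare each possible assay with production itself. Microsomes with added NADPH would bypass uptake, cellular cofactor supply and export, while introducing losses during preparation. They could rank the enzymes quite differently from the flasks. Feeding intact cultures avoids that mismatch.

An immunoblot doesn't prove heme incorporation or productive coupling to the reductase, so a negative strain might still carry a CYP81 capable of the reaction. Likewise, product might be retained or metabolized further. Would I rescue such a strain with a lysate assay? I can't see why, because it would fail in production for the same reason. I only need to avoid calling its enzyme inactive.

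A fault shared by all twelve would worry me more. Bentazon is a weak acid whose uptake depends on medium pH, and leftover glucose could suppress induction. But CYP81A9 is known to work in culture and will face the same medium and extraction, so it should expose a general failure. The empty vector covers background conversion by yeast. Neither control excludes a candidate making 8-hydroxybentazon, which has the same mass, so identification needs the authentic standard's retention time as well as its fragmentation. Three independent cultures should keep one poor induction from deciding a strain's fate.

I'll assay all twelve in triplicate galactose-induced shake flasks, alongside CYP81A9 and empty vector, with 25 µM bentazon for 24 hours at 28 °C. I'll extract the medium, identify and quantify product by LC–MS against the standard, and advance the best producers. If both controls behave, no detectable product in all three cultures is sufficient to drop a strain without further testing. I'm confident that settles its usefulness for this process.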